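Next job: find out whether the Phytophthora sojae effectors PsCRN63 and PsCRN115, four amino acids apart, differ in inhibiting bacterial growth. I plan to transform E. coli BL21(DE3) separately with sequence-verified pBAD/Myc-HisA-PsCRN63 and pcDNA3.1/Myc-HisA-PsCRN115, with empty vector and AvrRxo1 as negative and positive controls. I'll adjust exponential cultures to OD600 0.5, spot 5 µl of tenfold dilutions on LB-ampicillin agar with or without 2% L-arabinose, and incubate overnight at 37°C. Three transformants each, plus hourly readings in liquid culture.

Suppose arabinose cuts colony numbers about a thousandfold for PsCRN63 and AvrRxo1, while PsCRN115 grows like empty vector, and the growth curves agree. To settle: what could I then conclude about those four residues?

Arabinose induction works through AraC acting on the araBAD promoter, both of which are carried on pBAD. pcDNA3.1 is a mammalian expression vector with a CMV promoter and no arabinose control. It replicates in E. coli and confers ampicillin resistance, so its transformants will look fine. It does have a T7 promoter, but T7 polymerase in BL21(DE3) is induced by IPTG or lactose, and the vector has no purpose-built bacterial ribosome-binding site. I should therefore expect little or no PsCRN115 protein, with or without arabinose.

I could conclude nothing about the four residues. PsCRN115 would grow like empty vector even if it were just as inhibitory as PsCRN63. The three transformants and the growth curves would agree because they all share the same expression problem, and AvrRxo1 only shows that induction works for its own construct. The result would support just one claim about the effectors, which is that inducing PsCRN63 inhibits E. coli growth.

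Before starting, I'll move PsCRN115 into pBAD/Myc-HisA with the same junctions and tag as PsCRN63, and use empty pBAD as the negative control. I'll compare protein levels by anti-Myc blot shortly after induction, before growth diverges much. If PsCRN115 accumulates at least as well and still leaves growth unaffected, then one or more of the four residues accounts for the difference, and I can report that.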